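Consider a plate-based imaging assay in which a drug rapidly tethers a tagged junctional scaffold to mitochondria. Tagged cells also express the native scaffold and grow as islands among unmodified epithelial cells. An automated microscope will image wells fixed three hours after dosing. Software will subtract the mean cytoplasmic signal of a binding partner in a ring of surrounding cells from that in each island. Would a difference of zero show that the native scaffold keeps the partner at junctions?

Let both populations start at baseline B. Tethering adds I(t) inside islands and N(t) outside, so the software reports (B + I) − (B + N) = I − N. Zero can mean protection, equal disturbance, or recovery before fixation.

The latter possibilities have a precedent. Sequestering tagged Dishevelled in fly wings releases Prickle despite untagged protein, including in distal neighbors. Sudden loss may slacken a web of binding contacts, or the inducing heat may have to coincide with that loss. Nulls show no release, and after cleavage it lasts under an hour.

For this scaffold, then, I and N must be measured separately. Estimate B from undosed wells, checking it against drug-only and dosed tether-without-target wells. Tether quickly, fix immediately and an hour later, and stain several partners. Replace the ring, which dilutes one-sided effects, with equal-sized cytoplasmic circles avoiding membranes. Step outward cell by cell on each side, averaging each position per well.

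Credit the native scaffold with protection only if I stays near zero for every partner at both times. If N departs from zero, use separate wells as the reference.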